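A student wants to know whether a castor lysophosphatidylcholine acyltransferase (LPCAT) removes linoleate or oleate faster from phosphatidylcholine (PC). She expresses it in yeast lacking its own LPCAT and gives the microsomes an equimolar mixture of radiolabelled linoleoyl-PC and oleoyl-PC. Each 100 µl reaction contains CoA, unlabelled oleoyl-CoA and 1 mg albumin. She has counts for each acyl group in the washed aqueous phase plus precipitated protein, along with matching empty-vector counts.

**1. What is the usual measurement, and what is its weakness?**

Transfer is usually measured as labelled acyl-CoA, which misses any product hydrolysed during the incubation. This matters with ricinoleate. Yeast thioesterases cleave ricinoleoyl-CoA about five times faster than oleoyl-CoA, and albumin barely protects it. Nearly all of it becomes free acid, so one must add the chloroform-phase free acid to the acyl-CoA and check CoA dependence with a thiol scavenger.

**2. Does that weakness affect her comparison?**

It does not. Although her enzyme comes from castor, her substrates carry only oleate and linoleate. These ordinary unsaturated C18 groups give acyl-CoAs that remain recoverable with abundant albumin. She has also kept the precipitated protein, which carries most of the acyl-CoA.

**3. How should she calculate the preference?**

She should use the counts she has. For each acyl group, she subtracts the empty-vector dpm from the acyl-CoA dpm and divides by the specific radioactivity in dpm per nmol. Because the substrates were equimolar, linoleate transferred divided by oleate transferred gives the selectivity.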